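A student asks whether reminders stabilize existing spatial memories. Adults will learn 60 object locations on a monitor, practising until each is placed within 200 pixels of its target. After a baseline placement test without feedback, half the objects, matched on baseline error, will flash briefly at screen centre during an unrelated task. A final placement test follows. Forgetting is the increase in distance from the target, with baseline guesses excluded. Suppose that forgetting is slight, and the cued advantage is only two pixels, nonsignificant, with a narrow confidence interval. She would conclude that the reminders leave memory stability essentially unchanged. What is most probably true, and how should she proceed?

Is this just low power? The narrow interval says no, at least for distance from the target. Could baseline differences or regression to the mean hide an effect? Matching should make those similar in both sets. Excluding guesses drops the weakest items, but her question concerns memories that already exist.

What happens to each response on its way to a score? A position with two coordinates becomes one distance, and direction is discarded. Does that matter? Training accepts anything within 200 pixels, so a person can settle on a location well away from the target. The baseline test gives no feedback. The reminder gives no correct location either. If it stabilizes anything, it should stabilize the person's own remembered spot, error included.

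Would her score see that? I picture an object placed 80 pixels left of the target at baseline. If it returns to the same spot, forgetting is zero. If it lands 80 pixels above the target, forgetting is also zero, yet it has moved 113 pixels. Even a 30 pixel sideways shift adds only about five pixels of error. So slight forgetting can conceal considerable drift, and a two pixel advantage can conceal a real reduction in it.

Could the central flash pull memories inward? It might, and that would also be hard to see in her score. The coordinates can reveal it.

My reading is that reminders barely change accuracy, while stability is still untested. I am sure of that gap. I think it more likely than not that cued objects stay closer to their baseline placements, though these summaries cannot establish it. She should hold her conclusion and compute the distance between each object's baseline and final placements, then compare cued and uncued objects within participants. She should check that any difference is not simply movement toward screen centre, and report the analysis as exploratory.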